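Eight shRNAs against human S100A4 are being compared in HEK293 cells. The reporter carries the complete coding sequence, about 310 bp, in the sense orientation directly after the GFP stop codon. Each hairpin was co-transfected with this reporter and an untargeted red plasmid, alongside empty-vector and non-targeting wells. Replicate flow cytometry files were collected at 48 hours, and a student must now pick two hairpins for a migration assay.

**Question 1. Can the student rank all eight on this one construct?**

Yes. A shared reporter becomes misleading when it carries a long insert, around 1.5–3 kb. Knockdown can then read too low, particularly at sites remote from GFP, and the remedy is to distribute the target among reporters of roughly 400–650 bp. Here the entire insert is about 310 bp, which is already shorter than one such piece. Every site is close to the junction, so the existing files can be analysed without further cloning.

**Question 2. How are the files turned into scores?**

1. Gate on intact single cells and apply the same green and red thresholds to every sample.
2. For each well, multiply the percentage of green cells by their geometric mean intensity to get G. Do likewise for red to get R.
3. Average the empty-vector wells to get G₀ and R₀.
4. Calculate percentage knockdown as 100 × [1 − (G/G₀)/(R/R₀)].
5. Average the replicates for each hairpin, note their spread, and sort the eight means.

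Green alone would be insufficient because a poorly transfected well is dim even without silencing. Dividing by the red ratio accounts for changes that affect both plasmids.

**Question 3. Which two should go forward?**

First check that the non-targeting hairpin scores near zero. Then take the best two with knockdown above roughly 75% and R/R₀ near one. A large change in red deserves a second look, because hairpins can affect fluorescence nonspecifically and often raise it. Candidates separated by less than the replicate variation should be considered equal.

Finally, measure endogenous S100A4 mRNA in the cells intended for the migration assay. This is the ordinary last step for any reporter screen, since a sequence attached to GFP may fold differently from the natural message.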